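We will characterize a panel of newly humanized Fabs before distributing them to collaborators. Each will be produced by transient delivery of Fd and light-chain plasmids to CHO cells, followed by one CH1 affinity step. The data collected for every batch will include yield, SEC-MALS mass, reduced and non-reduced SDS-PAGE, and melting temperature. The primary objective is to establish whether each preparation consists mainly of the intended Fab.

Identity will rest on an added measurement, non-reduced intact LC-MS. Some humanized Fd chains escape BiP retention and are secreted as stable, disulfide-linked homodimers despite light-chain co-expression. These mimic Fab in capture, size, gel pattern and melting, so those results cannot show that Fab predominates.

We will search each spectrum for Fd–light, Fd–Fd and light–light masses, allowing for modifications and subtracting 2 Da per disulfide. For mixtures of only Fab and Fd–Fd, we will report the dimer fraction as (R−1)/(R+1), where R is the calibrated molar Fd:light ratio after reduction. Untested batches will be labeled "pairing unconfirmed."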